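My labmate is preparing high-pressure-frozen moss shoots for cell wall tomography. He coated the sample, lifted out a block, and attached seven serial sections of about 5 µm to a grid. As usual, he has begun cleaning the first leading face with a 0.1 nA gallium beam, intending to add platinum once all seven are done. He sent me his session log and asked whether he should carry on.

He should pause and cap all the section tops with about 20 seconds of organometallic platinum. He can then polish every face, including the first, through the cap at 1 nA, and coat the faces for about 60 seconds before thinning. Sectioning created uncoated tops, and their relief likely furrows the faces even under a weak beam. Coating those furrows leaves holes that cause curtaining. Because findings across labs are inconsistent, he should inspect one finished lamella by cryo-TEM for an intact platinum edge and even thickness.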